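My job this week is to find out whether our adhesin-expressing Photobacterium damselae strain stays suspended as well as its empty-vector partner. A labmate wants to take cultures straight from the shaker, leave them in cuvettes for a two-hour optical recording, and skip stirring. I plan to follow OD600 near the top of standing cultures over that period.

Cells can settle normally and still be slow to leave a centrifuged pellet. Either of two adhesins produces just that combination in one P. damselae background. If I were about to call a protein inactive because settling and biofilm tests were negative, I would need to roll intact pellets with a control and monitor their release.

But these cultures go from shaker to cuvette without being spun, and all my labmate needs to know is whether they stay up. A settling assay observes exactly that.

I'll match starting densities and stand both strains in her cuvettes, at her fill height and temperature. Every half hour I'll sample just beneath the surface of a previously untouched cuvette. Dividing that OD600 by the reading from a freshly mixed companion will give the fraction still suspended, allowing for growth. I'll repeat this with three independent cultures.

I'm going ahead with settling alone. If the fraction stays close to one for both strains, I'll tell her to skip the stirrer.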